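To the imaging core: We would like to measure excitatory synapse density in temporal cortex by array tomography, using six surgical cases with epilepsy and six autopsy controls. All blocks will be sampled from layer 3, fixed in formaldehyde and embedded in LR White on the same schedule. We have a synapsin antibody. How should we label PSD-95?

Reply: Unequal fixation would be most people's concern, but your shared schedule covers that. Your groups still differ in what happens before fixation, and a monoclonal sees just one patch of its target. If that patch is less available in one group, the protein seems depleted. The membrane protein TMC1 offers a comparison: the mouse version reaches the cell surface yet labels poorly there, probably because its reactive sites are inaccessible. Your controls could be undercounted too, making epilepsy appear to add synapses.

The standard clone, K28/43, labels surgical cortex well but gives almost no specific signal in identically processed autopsy cortex, possibly through postmortem change to its epitope. Start with K28/77, and screen K28/74 and K28/37 beside it. Titrate on serial 70 nm sections from several donors in each group, looking for puncta that span two or more sections, adjoin synapsin and avoid nuclei. Then use one clone throughout. Even working clones aren't known to recover surgical densities after autopsy, so report that limit, and reproduce any group difference with a second clone.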